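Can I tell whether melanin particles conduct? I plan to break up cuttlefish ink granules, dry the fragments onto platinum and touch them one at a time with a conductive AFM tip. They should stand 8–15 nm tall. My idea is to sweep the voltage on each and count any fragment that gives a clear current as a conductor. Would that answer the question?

Even insulators pass current on some instruments until the tip is about 20 nm above a conductive substrate, far beyond tunnelling range. Other labs get clean readings much lower, so test your instrument. Sweep insulating and conducting particles as tall as your fragments, keeping the tip, force and platinum the same. Confirm on bare metal, before and after, that the tip conducts, and log its height above the platinum for every sweep. Count a fragment's current as its own only at heights where the insulator reads as noise and the conductor reads high.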